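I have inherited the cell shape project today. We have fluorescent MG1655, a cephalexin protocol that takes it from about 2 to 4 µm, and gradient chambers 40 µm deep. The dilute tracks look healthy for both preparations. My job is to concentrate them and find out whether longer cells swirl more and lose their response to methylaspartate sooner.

Those tracks tell me little about what happens when cells touch. MG1655 carries flu, and cephalexin elongation can greatly increase clumping through its product, Antigen 43. I could end up measuring stickiness and calling it shape.

I will first leave both preparations at my top density for a full session and look for aggregates. If Antigen 43 is clumping them, I need Δflu for both lengths. I must then show that the untreated mutant swirls and climbs gradients like its parent, and that the elongated mutant swims properly and stays separate.

After that I can match local volume fractions, from about 0.0005 to 0.1. I will take collective amplitude as the peak of the normalized flow spectrum above its dilute baseline. Against that I will plot drift divided by motile fraction and squared swimming speed, relative to each preparation's dilute value. Speed needs measuring at every density.

I should not count on longer cells swirling more. At this depth they may swirl less and keep more chemotaxis, though the evidence is too narrow to replace my own comparison.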